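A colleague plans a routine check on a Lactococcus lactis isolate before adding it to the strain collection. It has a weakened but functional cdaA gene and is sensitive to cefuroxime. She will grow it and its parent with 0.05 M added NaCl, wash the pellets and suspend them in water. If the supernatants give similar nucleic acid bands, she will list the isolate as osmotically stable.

Like most people, she would trust the washes to cancel a little salt. Yet even 0.05 M NaCl during growth reduces how much such a mutant lyses afterward, so matching bands could put a fragile strain in the catalog as stable.

She should culture isolate and parent in unsalted glucose-yeast extract broth, each liter containing 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4. Her salted culture belongs in the experiment only as a rescue control. The catalog entry should rest on the unsalted pair.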